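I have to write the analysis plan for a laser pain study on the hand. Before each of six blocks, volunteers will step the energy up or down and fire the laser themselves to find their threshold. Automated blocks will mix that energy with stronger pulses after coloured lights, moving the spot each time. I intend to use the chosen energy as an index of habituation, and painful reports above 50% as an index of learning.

Both indices assume that a threshold found by acting on oneself still applies when something else does the acting. Yet self-inflicted, predictable stimuli probably hurt less, and a run of painful events may increase sensitivity. If that holds for laser pulses, the chosen energy will be too high for the automated blocks. I would score a calibration error as learning, and might report habituation in people whose pain was growing.

In electrical work, self-set thresholds can be painful on most test trials even after the target is lowered and the train shortened. Repeated calibration leaves the problem intact, and currents can double while ratings increase. I can't assume that size, or even the effect, for a laser, so I'll pilot automated blocks and see whether painful reports average near half across the lights. If they are much higher, I'll reduce the test energy and repeat the pilot. Learning will be the within-person difference between lights at identical energy. I'll plot energy, mean rating and proportion painful together by block, and if energy and ratings both climb, I'll suspect overcorrection before claiming habituation.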